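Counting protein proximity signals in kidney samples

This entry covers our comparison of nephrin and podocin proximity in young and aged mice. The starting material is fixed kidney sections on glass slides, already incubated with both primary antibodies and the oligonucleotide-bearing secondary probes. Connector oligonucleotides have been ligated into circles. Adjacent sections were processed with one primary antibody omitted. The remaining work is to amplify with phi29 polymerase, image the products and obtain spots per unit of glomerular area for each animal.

The circles in these samples are anchored within fixed tissue, so the standard amplification buffer is appropriate. A different mix is called for when circles are captured directly on streptavidin-coated glass. There, the growing DNA spreads into weak, many-peaked shapes unless 15% PEG 4000 is present. Products in a section do not grow on that surface. The indication that PEG brings no gain in tissue is still preliminary, and anyone wishing to verify it can use neighboring sections, but routine work proceeds as follows.

1. Wash off the ligation solution twice with the kit's wash buffer. This removes leftover enzyme and free oligonucleotides. Keep the tissue wet, because drying raises background.
2. Prepare one amplification master mix according to the kit instructions. Sharing it between age groups prevents reagent differences from resembling biology.
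3. Cover each section and incubate in a humid chamber at 37 °C for the specified time. Equal timing keeps product sizes comparable.
4. Hybridize the fluorescent detection probe, unless it was already in the mix, and complete the final washes in the dark. Counterstain and mount, so that glomeruli can be located independently of the signal.
5. Acquire z-stacks with fixed settings and with the animal's age concealed. Stacks catch products at different depths, and concealment prevents biased field selection.
6. Choose one threshold using the antibody omission controls, and inspect an unused fluorescence channel. Kidney autofluorescence can increase with age and be mistaken for spots.
7. Outline each glomerulus and divide its spot count by its area. Flag regions where signals run together, since these will be undercounted.
8. Average within each mouse before comparing groups, because the animal is the independent unit. Present the result as a relative measure, as antibody binding and ligation detect only some of the protein pairs.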